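# Search narrow-window DIA directly for glycopeptide coverage

When FragPipe 22.0's default glyco-N-DIA workflow builds a spectral library from data-dependent acquisition (DDA) runs of glycopeptide-enriched plasma, it drops nearly half of the glycopeptide identifications. A library search of data-independent acquisition (DIA) runs finds only what the library contains, so glycoforms you already identified can appear absent.

One untested explanation is that the export keeps only glycans listed in the UniMod modification database. Alternatively, it may be discarding weak or redundant matches.

For coverage, acquire DIA across m/z 955–1655 with 3 Th windows and 30% normalized collision energy. Search it directly in Byonic 5.5.2 against a plasma protein database. Compute up to two precursors per scan from MS1, with 10 ppm precursor and 20 ppm fragment tolerances. Filter each run to a 1% peptide false discovery rate, and require detection in at least two of four replicates. This gives about twice as many unique matches per run as the default library, and four times as many as DIA-Umpire followed by MSFragger. In practical experience, treating DIA as DDA in MSFragger yields almost nothing.

Byonic misses about 40% of the library search's hits, and its lead may partly reflect a smaller database and different error control. Peptide-level filtering does not validate glycans, so inspect peptide-containing glycan fragments (Y ions) and monoisotopic peak assignments for important hits.

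If you need a library for quantification, audit it first. Reduce the DDA results and library to unique peptide-glycan pairs at identical confidence thresholds. Compare retention among similarly scoring pairs with and without UniMod identifiers. If only unlisted glycans vanish, try extending the builder's UniMod table or changing builders, then audit again. For other substantial losses, inspect the export filters. If both groups mostly survive, keep the library. It still lacks whatever DDA missed, so report that quantification covers a subset.

The library loss and Byonic's higher counts are established for these software versions with enriched pooled plasma on an Orbitrap Astral. Audit libraries from other setups too.

A default library remains appropriate for non-glycosylated peptides, and it reproducibly quantifies the abundant glycopeptides it matches. The direct search's advantage is established for identification only. Use the library to quantify targets it actually detects in your DIA runs, and search directly when you want the most glycopeptide identifications.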